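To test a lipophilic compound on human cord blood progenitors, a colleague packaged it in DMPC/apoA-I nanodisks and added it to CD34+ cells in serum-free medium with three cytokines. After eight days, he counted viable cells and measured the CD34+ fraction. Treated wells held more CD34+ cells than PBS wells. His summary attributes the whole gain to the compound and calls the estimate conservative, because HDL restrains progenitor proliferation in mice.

Neither conclusion follows yet, because the treated wells received two things that PBS wells lacked. HDL's restraining effect is seen largely where excess cholesterol is driving proliferation. In cultures of normal mouse Lin− Sca-1+ c-Kit+ cells, cargo-free disks can instead increase both total and progenitor numbers, with no detectable β-catenin stabilization. That evidence is narrow, and human cells in serum-free medium could respond in either direction, so he has to measure it.

The essential repair is a third arm containing disks without compound. It should match the loaded arm in lipid composition, lipid and apoA-I amounts, and timing of additions, with residual detergent equal in all arms. A dose series of these disks should run for all eight days.

For each donor, he should calculate CD34+ number as viable count times CD34+ fraction. Dividing empty-disk counts by PBS counts gives the particle's effect, and dividing loaded-disk counts by empty-disk counts gives what the compound adds. He should report both ratios for total and CD34+ cells, with comparisons paired by donor.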